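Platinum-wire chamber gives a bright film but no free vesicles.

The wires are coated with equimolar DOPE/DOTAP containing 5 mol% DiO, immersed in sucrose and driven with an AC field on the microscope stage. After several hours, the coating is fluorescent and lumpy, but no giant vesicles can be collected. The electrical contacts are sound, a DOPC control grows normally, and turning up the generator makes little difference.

Chill the chamber until the sucrose beside the wires is about 3 °C, and swell a fresh coating there for three hours. This much DiO promotes nonlamellar structures at ambient temperature and above, which probably tie the layers together on any electrode. Extra voltage alone will not fix that, because the full mixture, dye included, must be lamellar as well as fluid. Retune the amplitude once cold, since settings depend on electrode geometry. The remedy is empirical, so confirm it by counting vesicles that sediment in matched glucose. Imaging needs no cooling.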